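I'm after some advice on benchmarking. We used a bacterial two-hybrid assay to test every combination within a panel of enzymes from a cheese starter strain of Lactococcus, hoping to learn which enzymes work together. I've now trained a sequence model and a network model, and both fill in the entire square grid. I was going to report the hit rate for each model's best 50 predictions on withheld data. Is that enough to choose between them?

First see how many of each fifty are an enzyme matched with itself. Many enzymes form homo-oligomers, making the grid's diagonal far richer in positives. A model can harvest these, pass validation and repeat assays, and reveal almost nothing about which enzymes cooperate.

Make two comparisons. For partners, discard self-matches from both predictions and withheld positives, leave out training pairs, and calculate the hit rate on each model's new best fifty. For self-association, rank the diagonal alone against random picks from it. Let the first comparison determine your choice.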